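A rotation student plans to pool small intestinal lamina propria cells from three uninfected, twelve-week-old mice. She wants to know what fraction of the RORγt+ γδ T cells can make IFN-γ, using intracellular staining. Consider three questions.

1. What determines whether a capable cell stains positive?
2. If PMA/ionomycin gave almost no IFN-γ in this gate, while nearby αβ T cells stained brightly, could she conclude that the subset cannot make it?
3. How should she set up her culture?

1. Intracellular staining shows only what the stimulus elicits. These cells make negligible IFN-γ with PMA/ionomycin or anti-CD3 alone, but produce it when IL-23 precedes PMA/ionomycin.

2. No. Bright αβ cells show that the reagents work, while capable RORγt+ γδ cells still stain negative without priming.

3. She should use IL-23 at 40 ng/ml, which uncovers more producers than IL-12 at 20 ng/ml. After 3 hours, she should add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin, then harvest for staining 3.5 hours later.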